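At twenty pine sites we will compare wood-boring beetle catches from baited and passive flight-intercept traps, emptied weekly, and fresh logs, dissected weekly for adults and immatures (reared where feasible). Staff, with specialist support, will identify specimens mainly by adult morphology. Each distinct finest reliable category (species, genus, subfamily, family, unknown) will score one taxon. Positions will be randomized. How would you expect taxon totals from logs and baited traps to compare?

Baited intercept traps sample flying adults drawn from the surrounding forest. With typical pine lures, they collect longhorn beetles, bark and ambrosia beetles and weevils associated with many kinds and ages of wood, along with incidental visitors. Fresh logs sample a narrower group, namely the species that accept that host, diameter, bark and moisture and then enter or lay eggs. They can yield many individuals, but these are often broods of a few early colonizers.

The methods also differ in how precisely their catch can be named. Trapped adults will usually reach species, whereas unreared larvae will often stop at genus or family. Under this scoring rule, one species in the logs could count several times, as a named adult, a larva assigned to its genus and a younger larva assigned to its family. Could that put logs ahead?

It would require the redundant categories to outnumber the traps' lead in species. Their supply is limited, because a small set of colonizers belongs to only a few families and subfamilies, and each label scores once however many larvae receive it. Damaged or difficult trap specimens will earn some of the same labels. Coarse identification also works in the opposite direction, merging several larval species into one taxon. As a rough expectation, twenty sites might yield several dozen species in baited traps and one or two dozen in logs. Duplicate labels could narrow such a gap noticeably, but are unlikely to reverse it.

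I would expect baited traps to give the higher taxon total, with logs giving a smaller set dominated by early pine colonizers, including a few that respond poorly to the lures. The size of the lead will depend on the lures and the season, and it should be reported in taxa as defined here, since these totals are not exact species counts.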